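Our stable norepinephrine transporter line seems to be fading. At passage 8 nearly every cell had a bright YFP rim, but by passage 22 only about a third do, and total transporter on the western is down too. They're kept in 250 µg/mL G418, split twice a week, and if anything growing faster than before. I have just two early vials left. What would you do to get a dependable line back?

I'd thaw one early vial, bank it, and meanwhile sort the bright cells from your current culture. Most likely, low expressers are outgrowing the rest, which fits the mixed population, weaker western and faster growth. G418 only selects for the resistance gene, which cells can keep while losing or silencing the transporter.

Test for mycoplasma first and keep the cultures apart. Recover the vial without G418 for a day or two, then restore selection and freeze ten to fifteen vials within two or three passages. Leave the second vial untouched.

Weak selection may be contributing, since 250 µg/mL is on the low side for many hosts. Run a kill curve on parental cells with fresh G418 at 200 to 1,000 µg/mL, and use the lowest dose that kills everything in 10 to 14 days. Treat some passage 22 cells alongside. If the dim cells die, stronger selection will help, but if they thrive, you need sorting or cloning. Recovery of YFP after a night in 2 to 5 mM sodium butyrate would suggest silencing, though it won't be a lasting fix.

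A sorted pool will get you working in about two weeks but will probably drift again. For a dependable line, clone from the early culture by sorting or limiting dilution, allowing six to eight weeks. Pick a dozen clones with even, moderately bright rims, because the very brightest often hold transporter inside the cell. Confirm desipramine-sensitive uptake, freeze them early, and keep two or three that hold steady for ten passages. Then make master and working banks and thaw afresh every eight to ten passages.

If the clones also fade, constant expression is probably costing them too much, and I'd move to a tetracycline-inducible line.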